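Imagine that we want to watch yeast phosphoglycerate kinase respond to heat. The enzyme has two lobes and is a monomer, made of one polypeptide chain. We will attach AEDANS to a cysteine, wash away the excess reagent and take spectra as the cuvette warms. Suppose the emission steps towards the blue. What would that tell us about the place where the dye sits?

You know that this dye emits at shorter wavelengths when its surroundings become less polar, so you want to say that it has been buried. Before you do, ask whether the piece carrying the dye has a partner it could leave.

Why ask? Think of the essential light chain of myosin. Put AEDANS on that chain, and it is some five nanometres bluer on its own than on the head. A blue step from heated heads could therefore mean release or burial. With a system like that, you measure the free subunit before you interpret anything.

Now look at our enzyme. Its two lobes may resemble two subunits in a picture, but they belong to one chain. Heating cannot set a labelled subunit free, and there is no separate partner to prepare as a reference.

So your first answer is the reasonable one. We subtract the buffer spectrum, plot the emission maximum against temperature and locate the middle of the transition. Then we report that the dye becomes buried in a less polar environment at that temperature.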